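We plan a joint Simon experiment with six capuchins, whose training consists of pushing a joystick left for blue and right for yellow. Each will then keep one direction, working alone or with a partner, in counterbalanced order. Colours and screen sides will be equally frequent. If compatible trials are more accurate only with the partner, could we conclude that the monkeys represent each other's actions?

Practice effects are the usual objection, but counterbalancing covers those. I am more concerned that your control requires something never taught, which is doing nothing. Subjects who give one answer throughout get a score set by the trial list, whatever they perceive.

A capuchin that pushes on every solo trial is right for its own colour and wrong for the other, scoring 50% on compatible and incompatible trials alike. Beside that forced zero, any joint effect looks social.

So a missing solo effect can be mere arithmetic. Results vary between labs, so check yours by tabulating each monkey's go and no-go response rates in every condition. If both approach 100%, teach withholding with central stimuli, rewarding correct waits as well as correct pushes. Extend the wait from one second to the full window, requiring 80% correct in two consecutive 40-trial blocks for each increase. Then collect both conditions again, because the effect may now appear without a partner.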